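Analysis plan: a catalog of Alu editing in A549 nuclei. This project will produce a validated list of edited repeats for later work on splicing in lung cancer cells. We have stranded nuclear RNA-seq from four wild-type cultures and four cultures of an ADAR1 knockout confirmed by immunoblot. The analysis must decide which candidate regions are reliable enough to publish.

**Negative control.** We will also sequence an ADAR1/ADAR2 double knockout. ADAR2 alone can maintain close to half of clustered editing, chiefly in introns, so subtracting ADAR1 knockout calls could strip many real entries from a nuclear catalog.

**Candidates.** In pooled wild-type reads, A-to-G regions within 100 nucleotides will be merged, with five sites required. Identically processed C-to-T and G-to-A mismatches will guide threshold tuning. Isolated sites will be assessed separately.

**Inclusion.** Each adequately covered region will be recounted in all genotypes as E = G/(A+G) at reference adenosines. It enters the catalog if 1 − E(double)/E(wild type) ≥ 0.85. Regions essentially unchanged in the double knockout are false, and the rest are ambiguous.

**Annotation.** The single knockout supplies only the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)], reported separately for introns and untranslated regions.

**Local check.** Reports of residual editing are mixed, so the analyst must also run discovery within each knockout. Any surplus of A-to-G clusters over controls measures surviving editing and should disappear when both enzymes are gone.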